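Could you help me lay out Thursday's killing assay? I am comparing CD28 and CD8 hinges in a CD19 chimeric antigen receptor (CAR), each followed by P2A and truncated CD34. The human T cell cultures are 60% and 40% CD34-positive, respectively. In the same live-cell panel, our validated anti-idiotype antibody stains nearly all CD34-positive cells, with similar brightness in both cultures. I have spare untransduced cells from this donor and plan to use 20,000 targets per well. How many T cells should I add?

Most people would start by equalizing the CD34-positive fractions, and that is the right choice here. It misleads when a construct makes the marker but little CAR, which can go unnoticed if the binder cannot be stained. An anti-CD3ζ western blot would then come first. Your anti-idiotype stain already shows comparable receptor on the surface of the transduced cells, so you can proceed without a blot.

1. Count viable cells on Thursday and repeat your usual panel, since percentages can drift during expansion. The numbers below assume that they hold.

2. Bring both cultures to 40% CD34-positive. Mix two parts of the CD28-hinge culture with one part untransduced cells, by cell number, and leave the CD8-hinge culture as it is.

3. Calculate effector-to-target ratios from CD34-positive counts. Total T cells per well equal the desired ratio × 20,000 ÷ 0.40. For ratios of 2:1, 1:1 and 0.5:1, add 100,000, 50,000 and 25,000 T cells. Both arms will then contain the same number of transduced cells and the same total number of T cells.

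4. Plate each condition in triplicate in the same final volume. Include targets alone and targets with untransduced cells at each total cell number. Add CD19-negative targets, if you have them, to check antigen dependence.

5. After your usual incubation, count surviving targets. Calculate percent killing as 100 × (1 − live targets with CAR cells ÷ live targets with the matching number of untransduced cells). Save supernatant first if you also want to measure interferon-gamma.

6. Compare the hinges across the ratios and repeat with further donors, treating each donor as a biological replicate. Keep the anti-idiotype antibody in the panel for every batch.

Report the surface staining beside the killing curves. With receptor display and cell numbers matched, you can reasonably attribute a reproducible difference to the hinge.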